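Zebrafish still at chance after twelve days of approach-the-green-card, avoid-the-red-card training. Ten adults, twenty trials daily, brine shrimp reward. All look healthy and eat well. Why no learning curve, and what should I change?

Most likely the fish aren't connecting the card with the food. Zebrafish can tell red from green, and 240 trials should usually show some improvement, so I would suspect the procedure first.

The commonest weakness is reward that comes late or in the wrong place, or errors that cost nothing. Shrimp drift, and a fish that can visit red and then collect at green has little reason to choose. Separate the cards with an opaque divider, define a choice line, and deliver a few rinsed shrimp at the green card within a second or two. After an error, confine the fish for about 30 seconds without food. Put identical feeding tubes on both sides and stay out of view, or your pipette becomes the cue.

Next comes a side habit, which gives exactly chance when the cards are counterbalanced. Your existing records are the quickest check, so plot each fish's choices by side, colour and trial number. If a fish mostly goes one way, repeat failed trials with the same layout until it corrects, scoring only first attempts. Otherwise, keep green on one side for no more than three trials running.

Satiation or stress is the third candidate. Slower choices late in the session suggest that they are full, so cut to about ten trials and give other food only afterwards. Freezing or bottom-hugging early on suggests stress, which calls for several days of habituation, less netting and companions visible equally from both sides.

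For the restart, spend two or three days rewarding approaches to the green card alone, in either position. Add red once a fish approaches within about ten seconds, and aim for 80% over three consecutive sessions. Make sure each fish is individually identifiable, since a few learners can disappear in the average.

If another week brings nothing, try black versus white. Success there points to your cards or lighting, while failure points back to reward delivery. In the final experiment, reward red in half the fish, because zebrafish have spontaneous colour preferences.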